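A broken part left in place can do more harm than a missing one, because it still touches other parts.

The enzyme OGT both cuts the protein HCF-1 and attaches sugars to it. Mutating the cutting site reduces sugar attachment, yet deleting the site hardly changes it. The uncuttable site binds the enzyme more tightly and probably traps it.

Similarly, point mutations in the recognition domains of the enzyme DTX2 stop it modifying a substrate, although it works with those domains deleted. The damaged domains possibly obstruct the rest. In both cases, mistaking damage for absence exaggerates a requirement.

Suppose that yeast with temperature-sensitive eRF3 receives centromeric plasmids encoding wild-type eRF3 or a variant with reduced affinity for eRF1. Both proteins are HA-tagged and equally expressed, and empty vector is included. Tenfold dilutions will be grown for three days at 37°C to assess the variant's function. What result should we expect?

This design also counts a disabled protein as absent, although it may keep its contacts. Like the uncuttable site holding OGT, heated host eRF3 may hold eRF1. Wild type would compete successfully, while the variant would lose. We might therefore see poor growth from a variant that would be adequate alone. Competition is an inferred explanation, and laboratories report differing outcomes, so test it.

Even with equal expression, poor complementation does not establish an intrinsic defect at 37°C. Repeat with identical plasmids in a host whose chromosomal copy is repressed by doxycycline, confirming depletion with a blot that distinguishes the two proteins. Compare both hosts at 37°C. Recovery suggests competition, whereas a persisting defect belongs to the variant. If a protein assembles with itself, retest good complementation too, since resident subunits can conceal defects.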